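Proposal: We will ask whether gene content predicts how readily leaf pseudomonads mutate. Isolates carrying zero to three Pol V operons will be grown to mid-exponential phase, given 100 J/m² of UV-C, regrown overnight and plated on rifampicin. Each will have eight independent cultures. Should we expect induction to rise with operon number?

Review: Not reliably. The design samples one severe treatment, and yields often fall once a treatment eats into what later steps require. In subtractive DNA hybridization, for instance, overlong annealing leaves too few single strands to build a library.

Here the dose probably leaves too few survivors to reveal the mutants. Sensitive isolates would score low, and you could wrongly decide that their operons are inactive. Replication cannot correct that.

Even strains with several Pol V operons can be UV-sensitive, and near-negatives at 100 J/m² can show about 5- to 60-fold induction at 5 J/m². A blank at your dose is thus weak evidence against working Pol V. Please add 2, 5, 10 and 20 J/m² and unirradiated controls, measure survival straight after exposure, and compare whole response curves.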